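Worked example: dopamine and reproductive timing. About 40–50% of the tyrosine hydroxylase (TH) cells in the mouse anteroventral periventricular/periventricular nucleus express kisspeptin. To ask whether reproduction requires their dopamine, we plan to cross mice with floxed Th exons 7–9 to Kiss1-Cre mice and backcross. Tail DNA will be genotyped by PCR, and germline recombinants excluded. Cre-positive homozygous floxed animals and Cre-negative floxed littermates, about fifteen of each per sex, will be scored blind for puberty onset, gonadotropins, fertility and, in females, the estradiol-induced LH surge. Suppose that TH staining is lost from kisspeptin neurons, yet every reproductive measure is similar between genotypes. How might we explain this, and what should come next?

Kiss1-Cre permanently deletes Th in any cell that has expressed Cre, even briefly during development, so the deletion could extend beyond adult kisspeptin neurons. That would matter if the mice had a reproductive defect, because we would need to know which cells caused it. Here they have none. Removing TH from additional cells could conceal a requirement only by causing an opposing effect that happened to restore puberty, gonadotropins, fertility and the surge together, which is implausible. Germline recombinants are excluded, and staining confirms that the intended cells lost TH, so the interpretation stands.

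The simplest explanation is that dopamine made by kisspeptin neurons is not required for puberty or fertility under these conditions. The neurons still have kisspeptin, their main signal to GnRH neurons, along with their other transmitters. TH may mark this population without being essential to its reproductive role.

Two other explanations are compatible with that conclusion. The remaining 50–60% of local TH cells, or dopamine neurons elsewhere, may provide enough dopamine. Alternatively, the circuit may adapt to a loss that begins early in life. With about fifteen animals per group, we also have good power only for differences of roughly one standard deviation or more, so modest modulation remains possible.

The next step is to report the negative result with effect sizes and confidence intervals. To test developmental compensation, we could disrupt Th in adult kisspeptin neurons, for example with a locally injected Cre-dependent CRISPR vector, and reassess cycles and the LH surge. To test local redundancy, we could inject a Cre virus into this region of adult floxed mice, removing TH from both populations. If reproduction survives both, it would be more productive to examine other roles for this dopamine, such as prolactin regulation or parental behaviour.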